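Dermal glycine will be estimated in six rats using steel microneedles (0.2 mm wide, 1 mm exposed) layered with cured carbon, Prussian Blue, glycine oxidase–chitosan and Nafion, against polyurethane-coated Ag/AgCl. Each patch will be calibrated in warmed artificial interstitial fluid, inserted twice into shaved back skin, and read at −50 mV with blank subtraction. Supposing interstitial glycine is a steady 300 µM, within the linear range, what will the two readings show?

Glycine oxidase generates hydrogen peroxide, which Prussian Blue reduces at −50 mV. The solution calibration will transfer to skin if the coating survives insertion and the sensor's own layers remain the main limit on the current.

Insertion could scrape away enzyme or Nafion, altering the first reading and changing the second further. A substantial error would require losing a substantial share of the active coating or breaching its barrier. Cured carbon adheres well, and thin dried films under Nafion should generally tolerate two insertions, so major damage is possible but is not the expected outcome.

Glycine also diffuses more slowly in dermis than in solution, so a sensor that consumes it rapidly would read low. Here the relatively slow enzyme and the Nafion overcoat both restrain consumption, favouring a modest bias, although its exact size depends on the sensor's sensitivity. Interference should be smaller still, since the low potential avoids most direct oxidation and Nafion repels ascorbate and urate.

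Once the insertion transient has settled, both readings should therefore be in the region of 300 µM and similar to each other, perhaps somewhat low, with ordinary placement scatter of roughly 10–20%. There is no strong reason to expect a collapse on the second insertion. Recalibrating after withdrawal would confirm that the coating survived, while comparison with independently assayed interstitial fluid would measure any bias shared by both readings.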